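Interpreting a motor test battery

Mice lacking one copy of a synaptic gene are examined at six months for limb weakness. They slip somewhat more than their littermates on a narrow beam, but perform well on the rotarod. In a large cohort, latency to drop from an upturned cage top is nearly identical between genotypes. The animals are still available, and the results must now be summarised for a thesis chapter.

Writing "strength is normal" would mistake equal latencies for equal ability. A cage top asks for no movement and supplies holds for the tail and hind feet, so a substantially impaired mouse can secure itself and wait. A large cohort only measures that waiting more precisely. Good rotarod scores cannot exclude impairment either, and the beam slips deserve attention.

Retest with a camera, comparing time spent climbing, foot hooking and tail wrapping. Then offer just one support: a 3 mm metal rod, about 90 cm from post to post and 60 cm above soft padding. Give three 60-second trials. Log falls, whether the hind feet come up, and whether the animal travels. Escape to a post counts as success.

Keep the trials apart in the analysis, because a gap may widen as controls learn. Allow unequal variances, or censor successes if plentiful. Evidence for this procedure is limited to one line, so check that most controls learn it and that times reflect the filmed behaviour. Describe any deficit as impaired hanging performance, since the task does not isolate muscle force.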